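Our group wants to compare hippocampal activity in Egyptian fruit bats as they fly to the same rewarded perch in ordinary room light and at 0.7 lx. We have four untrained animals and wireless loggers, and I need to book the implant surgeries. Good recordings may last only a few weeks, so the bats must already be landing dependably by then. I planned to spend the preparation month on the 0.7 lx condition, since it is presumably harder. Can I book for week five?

Make the booking conditional on performance, and teach the lit condition first. A month at 0.7 lx could end with no bat ready. Naive animals may fail to learn the perch's position there, apparently because they need a good view to form the memory they later use.

Fix and mark the perch, place inaccessible food elsewhere, and allow free exploration at about 28 lx until they find the reward. Then vary the release point, resting bats three minutes after landings, until each reaches 80% success on two consecutive days. Switch to 0.7 lx with the same layout and retrain to that criterion, counting landings that follow circling. Confirm a bat's surgery only after its dim pass.

Evidence on timing is scant, so use your first animal's progress to refine the dates. If one stalls, additional lit practice is reasonable but untested.

When interpreting the neural data, remember that dim flights may draw on a visually learned map and some remaining vision. They will not show how a map forms through sonar alone.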